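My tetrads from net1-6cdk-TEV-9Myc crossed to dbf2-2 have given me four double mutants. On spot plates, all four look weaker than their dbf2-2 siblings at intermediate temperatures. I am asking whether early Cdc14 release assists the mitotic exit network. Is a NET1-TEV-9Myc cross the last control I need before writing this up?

Such plates arise from inheriting the substitutions and tag together, so every double mutant tests their combination. Untagged net1-6cdk instead suppresses dbf2-2. Your proposed control would miss a tag effect confined to the mutant protein.

Amplify the substitutions without the tag, install them scarlessly at native NET1, and sequence the whole gene, including its stop codon. Recross, germinate at 23°C, and spot doubles beside siblings below and above the dbf2-2 limit. Support for this reversal is partly unpublished, so compare tagged and untagged versions of both alleles before writing.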